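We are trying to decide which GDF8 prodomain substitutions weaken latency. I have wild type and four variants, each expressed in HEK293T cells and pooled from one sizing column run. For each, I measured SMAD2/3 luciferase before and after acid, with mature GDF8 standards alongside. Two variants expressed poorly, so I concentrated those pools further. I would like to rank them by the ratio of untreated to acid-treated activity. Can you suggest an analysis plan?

Establish how much of each denominator belongs to GDF8 before ranking anything. Sizing leaves host proteins behind, and acid can bring out unrelated reporter activity, possibly from latent TGFβ. That activity would appear only after acid and rise with dose, so your present data cannot expose it. It could make your poorly expressed variants look more latent than they are.

1. Prepare mocks from empty-vector medium, collecting the same fractions. Match each pool's starting volume and concentration factor, including the extra concentration.
2. Set aside untreated portions. Incubate samples, mocks and buffer for one hour at pH 2.5, and neutralize them.
3. Test everything below saturation, both alone and with 100 nM GASP1. This is the essential comparison, because GASP1 selectively blocks GDF8 and GDF11. Follistatin and receptor kinase inhibitors act too broadly. Make sure GASP1 abolishes a similar dose of mature GDF8.
4. Read every response off the nonlinear GDF8 curve before subtracting. The specific signal is (equivalents alone − equivalents with GASP1) × dilution factor. This assumes additivity, so look for agreement across dilutions and recovery of standard added to activated mock.
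5. Compare what survives GASP1 with the corresponding activated mock. They should be close. An active mock with inactive buffer implicates material from the medium. Where background makes up most of the signal, purify further before ranking that variant.
6. Transfect reporter cells with the tolloid protease TLL2, and add unacidified complexes the next day. Include mocks, GASP1 wells and cells without TLL2. Expect blockable activation, although its efficiency may differ from that of acid.
7. Calculate each ratio using GASP1-sensitive activity for both numerator and denominator.

These values are mature GDF8 equivalents. They do not give the mass released, since active ligand can stay attached to its prodomain. Evidence about the background is limited and its source is unconfirmed, so let your own mocks show how much it matters.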